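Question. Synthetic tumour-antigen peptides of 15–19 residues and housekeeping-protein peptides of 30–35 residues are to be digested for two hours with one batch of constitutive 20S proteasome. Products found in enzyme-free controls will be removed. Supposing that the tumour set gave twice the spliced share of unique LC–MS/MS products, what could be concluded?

Model answer. The sets differ in size as well as origin, and a score sensitive to size can single out either group spuriously. Similarly, Neanderthal ancestry can seem favoured in rarely recombining DNA, probably because its segments are longer there and easier to detect.

Shorter substrates tend to score higher, despite allowing fewer pairings, so no special property of tumour antigens follows. The probable reason is that short substrates give proportionally more products retaining an original end. About half of these are spliced, against 13% or so of internal products.

Compare the classes separately, basing sequence claims on internal products. Because digested impurities mimic splicing and escape enzyme-free controls, also exclude products sharing junctions with faulty precursors, and verify key products with independently synthesized substrate.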